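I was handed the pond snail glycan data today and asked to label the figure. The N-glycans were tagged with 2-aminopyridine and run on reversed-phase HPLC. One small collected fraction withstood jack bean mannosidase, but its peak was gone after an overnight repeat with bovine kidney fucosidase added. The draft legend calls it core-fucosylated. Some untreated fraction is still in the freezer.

What catches my eye is kidney-derived enzyme sitting overnight with mannosidase and very little substrate. It can carry up to around 0.2% β-N-acetylglucosaminidase, which could expose a GlcNAc-capped arm to mannosidase. I would lose the peak even without fucose. That is only a suspicion, so I will split the frozen fraction three ways. One portion stays untreated, one gets just glucosaminidase to test for the cap, and one goes for MALDI. The legend keeps "fucosylated" only if the mass requires fucose (146.06 Da), which extra GlcNAc (203.08 Da) cannot mimic.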